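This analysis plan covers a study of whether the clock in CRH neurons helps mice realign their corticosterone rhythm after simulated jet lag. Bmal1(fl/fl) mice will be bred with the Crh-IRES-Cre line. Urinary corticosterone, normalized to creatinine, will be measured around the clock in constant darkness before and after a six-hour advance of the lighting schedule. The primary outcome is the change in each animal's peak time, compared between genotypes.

Floxed mice with one Crh-IRES-Cre copy retain BMAL1 in paraventricular CRH neurons and keep normal corticosterone rhythms. Counting every Cre-positive animal as a knockout would therefore hide an effect. We will intercross Crh(Cre/+); Bmal1(fl/fl) parents, genotype both Crh alleles, and classify only Crh(Cre/Cre) offspring as knockouts. Heterozygotes will be analyzed separately as controls, and Crh(Cre/Cre); Bmal1(+/+) mice will test for effects of the insertion itself. Because the evidence is limited and inconsistent across laboratories, CRH and BMAL1 co-staining at both Cre doses must confirm these assignments before the groups are compared.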